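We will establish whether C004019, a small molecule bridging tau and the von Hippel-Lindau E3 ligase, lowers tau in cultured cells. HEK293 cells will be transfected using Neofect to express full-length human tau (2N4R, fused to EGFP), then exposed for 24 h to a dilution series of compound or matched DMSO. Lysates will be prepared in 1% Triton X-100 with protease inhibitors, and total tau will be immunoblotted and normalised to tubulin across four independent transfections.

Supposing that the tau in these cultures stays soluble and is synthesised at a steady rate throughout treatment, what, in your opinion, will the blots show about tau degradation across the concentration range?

C004019 holds tau next to the VHL ligase, which ubiquitinates it for destruction by the proteasome. HEK293 cells have this machinery, and soluble tau is both accessible to it and recovered in Triton. With synthesis steady, faster removal lowers the tau pool, and 24 h is ample time for that to show.

Could the EGFP tag change the outcome? It would have to block recruitment or supply the only usable ubiquitination sites. Neither is likely, because the compound binds through tau, a long, disordered protein with over forty lysines of its own. The tag might shift the exact potency, but it is present at every dose and in the DMSO control, and should not alter the direction of the response.

I expect the tau-EGFP band, at roughly 90 to 100 kDa, to weaken relative to tubulin as concentration rises, then level off at a residual amount. If the series reaches high enough to saturate tau and VHL separately, tau may partly rebound. Under your assumptions, the decline indicates concentration-dependent tau degradation.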